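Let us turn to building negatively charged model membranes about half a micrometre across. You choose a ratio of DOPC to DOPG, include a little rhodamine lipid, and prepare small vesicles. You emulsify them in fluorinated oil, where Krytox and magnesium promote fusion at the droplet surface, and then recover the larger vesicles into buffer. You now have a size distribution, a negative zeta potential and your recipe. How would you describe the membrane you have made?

If you copy the recipe into your report, you may understate the DOPG fraction by more than half. Fusion and release are selective. DOPC and the rhodamine lipid are carried through about one third as efficiently as DOPG, leaving a more negative membrane. Loss into the oil is the suspected reason. Notice that the dye is also anionic, so you cannot predict the outcome from charge.

Instead, make a pilot and compare it with its starting mixture by LC-MS, using internal standards. For every lipid, take the standardized signal after processing over the signal before. Divide by the same ratio for DOPG, and you have its relative retention. Now divide each target fraction by its retention and rescale the answers to total 100%. To finish near 15% DOPG, you would begin near 5.5%.

That estimate extrapolates from a single formulation, so try 4%, 6% and 9%, and analyze what comes out. Watch the yield, which may fall with less DOPG. Zeta potential offers only supporting evidence, because leftover Krytox or magnesium can move it.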